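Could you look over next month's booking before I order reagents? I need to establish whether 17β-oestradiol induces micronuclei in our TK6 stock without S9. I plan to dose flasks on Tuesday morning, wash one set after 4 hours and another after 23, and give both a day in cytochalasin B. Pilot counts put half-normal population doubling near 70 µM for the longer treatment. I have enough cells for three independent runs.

Add a third set that stays in oestradiol until Thursday morning, for 48 hours in total. Both planned treatments could come back negative even at that toxicity. Oestradiol delays cells in G1, which may leave too few dividing before you wash it away, and the recovery day does not replace the missing exposure.

On Monday, seed 100,000 cells/mL. On Tuesday, dose all sets and their matched controls, spacing concentrations tightly up to about 75 µM for the two longer treatments. After each washout, give 4.5 µg/mL cytochalasin B for 23 hours. Your harvests then fall on Wednesday, Thursday and Friday, at hours 27, 46 and 71.

Count spare flasks without cytochalasin B to confirm that each top dose roughly halves doublings. Watch Friday's controls, making recorded dilutions before they reach one million cells/mL.

A significant, dose-related rise above historical limits at acceptable toxicity counts even if only Friday's slides show it. A negative needs all three sets valid and flat. The two-day timing has little independent confirmation, so retain every set in your repeats.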